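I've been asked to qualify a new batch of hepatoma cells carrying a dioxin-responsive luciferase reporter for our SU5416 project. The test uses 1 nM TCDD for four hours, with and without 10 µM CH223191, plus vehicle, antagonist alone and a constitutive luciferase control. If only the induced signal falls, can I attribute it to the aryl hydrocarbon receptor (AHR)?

General loss of light output would show in the constitutive control, so that is covered.

I am letting a blocker report on its target, which can mislead when the activator is one it handles poorly. SU5416 can be such a ligand: it needs AHR, yet 100 nM may barely respond to this antagonist dose. The reason is unknown and labs disagree, so that pairing needs its own check whenever it is used.

Today's agonist, however, is TCDD, at a dose, time and cell type where CH223191 is known to work. I'll run the test as written and calculate (combination − antagonist alone) / (TCDD alone − vehicle). A low fraction will support recording this batch's TCDD response as AHR-mediated.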